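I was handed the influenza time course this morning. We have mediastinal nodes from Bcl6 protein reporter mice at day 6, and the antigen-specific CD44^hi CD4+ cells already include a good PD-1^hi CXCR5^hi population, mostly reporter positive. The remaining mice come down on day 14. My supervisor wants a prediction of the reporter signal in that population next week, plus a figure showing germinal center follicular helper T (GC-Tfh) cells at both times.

Day 6 is before GCs normally form in this model. These cells should be much brighter than naive cells, yet only about as bright as intermediate PD-1+ CXCR5+ cells. Dendritic cell priming gets Bcl6 that far, and the highest level needs B cells. I therefore predict a large rise within the same gate by day 14. Memory precursors should barely dilute it, since they mostly sit in the lower gates.

Percent positive would conceal the change, so I need mean fluorescence intensities with unchanged boundaries. I'll report those alongside (high − naive) / (intermediate − naive), expecting about 1 now and well above 1 next week.

For the figure, I also need GC B cell counts and sections showing whether GL7+ IgD-negative areas exist. Cells earn the GC-Tfh label only with GCs present and Bcl6 clearly above intermediate. Otherwise I'll call them early high-gate cells, without implying their fate.

Not every lab sees this pattern, so I'll measure our own fold change before quoting a number.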